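Five minutes of shaking with tiny ceramic beads can decide whether RNA from sputum comes out clean. Without the beads, bacterial DNA gets past the column meant to remove it, probably because it is shut inside bacteria that survive a buffer designed for human cells. A procedure that works on accessible cells has met less accessible ones.

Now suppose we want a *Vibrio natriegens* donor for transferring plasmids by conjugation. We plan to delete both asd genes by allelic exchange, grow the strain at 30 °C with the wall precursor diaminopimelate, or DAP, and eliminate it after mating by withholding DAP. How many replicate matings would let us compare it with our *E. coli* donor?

Before you count matings, notice that we have borrowed an assumption about what crosses a cell's boundary. Boundaries differ, and a treatment that cannot get through accomplishes nothing, however reliable it is elsewhere. Our *E. coli* is like the easily opened human cell, and *V. natriegens* may be like the stubborn bacterium. Feeding it DAP does not appear to make up for lost synthesis. Poor import is the suspected reason, although the evidence is only failed constructions. You would probably have no donor to replicate, and might blame your editing.

We can't reach for beads, because we need these cells alive. So have them make DAP internally throughout. Install a tightly regulated asd copy that the editing cannot target, and keep it switched on while you delete the last chromosomal gene. That should yield the mutant. Then switch it off and compare growth across DAP concentrations, with lysine, threonine and methionine present. Plan matings with a DAP-fed donor only if that test shows rescue.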